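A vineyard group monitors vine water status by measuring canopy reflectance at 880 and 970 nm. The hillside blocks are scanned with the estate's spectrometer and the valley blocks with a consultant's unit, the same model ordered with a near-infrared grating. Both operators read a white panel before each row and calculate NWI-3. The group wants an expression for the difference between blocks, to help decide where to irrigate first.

First, scan the same vines simultaneously with both units, covering wet to dry canopies with matched height, field of view, panel and smoothing. The need follows from how reflectance is obtained.

With canopy signal C, panel signal W and instrument response k, the reading is

R = (kC + a)/(kW + b),

where a and b represent stray light and residual dark signal. The response cancels when these terms are negligible. Silicon responds weakly at 970 nm, so they can matter there, and different optics can disagree despite the panel.

Writing q = R970/R880 gives NWI-3 = (q − 1)/(q + 1). For q near 1, a fractional error e shifts the index by about e/2, so 2% becomes 0.01. This mechanism is plausible but unproven, so the offset must be measured.

On shared vines, true water status cancels, leaving

d = NWI(estate) − NWI(consultant).

If d is flat against the pair means,

block difference = hillside − (valley + mean d).

Otherwise, convert the valley readings by Deming regression. Verify on fresh vines, and trust only differences exceeding the combined calibration and sampling uncertainty.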